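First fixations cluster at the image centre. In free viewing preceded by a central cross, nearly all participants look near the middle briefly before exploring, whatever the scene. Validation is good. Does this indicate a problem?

No, this is the well-known central fixation bias. The eyes are already at the cross when the scene appears, and the first saccade usually takes 200 to 300 ms to launch. The next fixation also tends to stay central, because the middle is a good place to take in the scene and photographers often put subjects there. With good validation and normal exploration afterwards, you can keep collecting.

A few choices will keep it from distorting the analysis:

- Drop the fixation that began before image onset, and count the one after the first saccade as the first. Check your export, since some software splits the ongoing fixation at onset and labels it as new.
- When testing saliency or scene content, compare against a centre-biased baseline, such as fixations from other images at the same point in the trial. A uniform baseline flatters anything central.
- When comparing regions of interest, match their distance from the centre or include it as a covariate, particularly for time to first fixation.

If initial orienting is your main question, a future version could place the cross at counterbalanced positions outside the image, although first saccades will still often head for the middle. Otherwise, keep the design and state the exclusion rule in your methods. Gaze on the cross also gives you a free drift check on every trial.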